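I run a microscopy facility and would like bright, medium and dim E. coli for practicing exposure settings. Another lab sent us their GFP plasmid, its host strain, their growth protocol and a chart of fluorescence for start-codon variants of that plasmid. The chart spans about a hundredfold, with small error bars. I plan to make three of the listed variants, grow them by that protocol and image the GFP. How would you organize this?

Pick three entries about tenfold apart, making sure that the dimmest sits clearly above cellular autofluorescence. Introduce those starts by site-directed mutagenesis and sequence the plasmids. Grow the strains as the donors specify, together with cells lacking GFP, and harvest them at the same density. Image all four with fixed illumination and an exposure that does not saturate the brightest. Subtract background, compare median intensity per cell, and freeze stocks once you see three distinct levels.

The question to ask of any chart like this is which gene produced it. Start strength depends partly on the coding sequence that follows, so a GFP ranking can be badly scrambled on some other protein, even behind an unchanged promoter and ribosome-binding site. Tuning that protein would call for screening randomized starts on its own gene.

Your target is the very GFP construct that was charted, in the same host under the same protocol. Nothing is being carried between genes, and you can choose straight from the chart.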